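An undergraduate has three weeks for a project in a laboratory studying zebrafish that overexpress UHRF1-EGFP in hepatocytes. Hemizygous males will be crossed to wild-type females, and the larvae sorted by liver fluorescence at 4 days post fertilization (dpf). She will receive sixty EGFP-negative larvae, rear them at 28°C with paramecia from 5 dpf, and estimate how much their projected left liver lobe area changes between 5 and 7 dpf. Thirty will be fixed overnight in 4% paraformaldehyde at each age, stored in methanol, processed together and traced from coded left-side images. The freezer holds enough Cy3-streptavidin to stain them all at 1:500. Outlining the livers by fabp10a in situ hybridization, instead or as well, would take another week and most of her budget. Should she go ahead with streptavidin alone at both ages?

The thing I would want to be sure of is that a stain routinely used around 5 dpf still outlines the liver in your fed 7 dpf larvae. Streptavidin detects endogenous biotin, so could the signal disappear as the yolk runs out? The biotin retained after fixation is largely attached covalently to carboxylases, which hepatocytes have in abundance whether the animal lives on yolk or on food. I see no good reason for that to collapse in two days, and because she is measuring area, a modest change in brightness should matter little.

The gut also stains, and by 7 dpf it will contain paramecia. Food stays in the lumen, though, whereas the left lobe is a compact structure with a recognizable edge, and losing the yolk should make that edge easier to see. The older larvae are still small enough for whole-mount staining, especially after methanol. Two extra days of storage for the younger group should not affect covalently bound biotin, and joint processing and coded images already address the main handling and scoring biases.

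Your transgenic line could matter if UHRF1 altered hepatocyte metabolism, but she is getting the negative siblings. The transgene comes from the father, so there is no maternal product to consider, and hepatocyte fluorescence should be evident by the sort at 4 dpf. These should be essentially normal livers.

In situ hybridization would add proof of hepatocyte identity, which is not in question here. It would also bring its own variability from permeabilization and color development, while using a third of her time and most of her money.

So yes, she should go ahead with streptavidin alone at both ages, as planned. I am confident that it is adequate for estimating the change in projected left lobe area.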